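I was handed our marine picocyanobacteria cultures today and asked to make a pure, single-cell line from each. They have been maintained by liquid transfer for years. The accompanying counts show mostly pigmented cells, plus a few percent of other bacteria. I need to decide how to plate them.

If I dilute in liquid, lone cells may die without their companions. If I pour-plate, those companions will probably swim to my colonies. I need their chemistry without contact, so I'll embed live helpers in soft agar and put a 0.2 µm filter on top. I'll spot roughly one cell per drop and dry every spot completely, because wetness lets contaminants travel. If colonies per spot match cells delivered, I have support for single founders. This won't necessarily suit every strain, so I'll check each line by broth and staining.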